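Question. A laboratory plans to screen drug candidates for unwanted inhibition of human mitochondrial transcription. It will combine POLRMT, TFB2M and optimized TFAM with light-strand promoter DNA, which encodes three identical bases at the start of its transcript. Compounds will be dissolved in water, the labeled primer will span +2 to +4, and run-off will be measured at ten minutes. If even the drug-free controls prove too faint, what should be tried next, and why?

Model answer. Solvent inhibition is the usual suspect in a screen, but the vehicle here is water.

Attention should go instead to the use of a minimal primer positioned to reach just past a repeat. Such a design assumes that the most distinctive pairing gives the best priming. An enzyme must also accept and elongate the primer, however, and pairing rules can rank candidates wrongly.

In this screen the +2 to +4 trimer supplies all the signal, and at this promoter it is known to prime poorly. Active enzyme would thus appear sluggish, leaving little range in which to see partial inhibition. Prolonging the reaction could take it beyond the linear phase and obscure inhibition further.

The laboratory should move the primer back one position, to the +1 to +3 trinucleotide labeled on its 5′ phosphate. Although a homopolymer, it is extended accurately and supports full-length transcription. Its advantage has no established explanation. Shortening to a dinucleotide would bring slippage and dead-end products. After confirming run-off length by denaturing PAGE, the laboratory should increase the new primer until the signal stops rising, aiming for about five to ten transcripts per template in the controls.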